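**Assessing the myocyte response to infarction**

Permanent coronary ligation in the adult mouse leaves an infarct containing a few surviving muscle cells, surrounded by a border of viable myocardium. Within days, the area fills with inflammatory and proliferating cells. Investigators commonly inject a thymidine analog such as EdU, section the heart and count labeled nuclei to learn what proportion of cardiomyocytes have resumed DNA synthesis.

The injection dates largely determine the answer. Dosing during the early inflammatory surge seems natural, but the analog is short-lived and myocytes can lag well behind their neighbors. In adult FVB/NJ males, first-week labeling understates the peak by about an order of magnitude or more.

For these animals, administer 200 µg EdU intraperitoneally daily on days 12–15 and harvest on day 17. Prepare five sections at 500 µm steps from the ligature, apply an intronic Tnnt2 probe to distinguish myocyte nuclei, and detect EdU. Report the labeled share of probe-positive nuclei by zone and animal. Peak values are only about 0.5% in the border and 2% in the infarct, so thousands of nuclei must be examined. Shams should be nearly negative, and incorporation alone does not prove division.

This schedule is approximate and rests on sparse evidence. For any other strain, sex, age, injury or treatment, first compare four-day labeling periods distributed over three weeks, using identical doses and intervals to collection.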